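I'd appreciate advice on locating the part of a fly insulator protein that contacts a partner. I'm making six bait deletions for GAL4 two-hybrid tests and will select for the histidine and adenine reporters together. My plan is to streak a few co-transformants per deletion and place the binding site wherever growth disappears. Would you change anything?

Test many more colonies. Under this selection, some real interactions appear in just one colony in ten, so growth can vanish from a small sample by chance. Your pair might be among them.

Patch roughly 100 full-length co-transformants separately, alongside as many of each empty-vector control. If Fisher's exact test shows a responding minority above background, start by trying 50–100 colonies per deletion and recording the proportion that responds. Verify scarce positives by retransformation and pull-down. Report zeros as "not detected", with a 95% upper limit near 3/n for n colonies, and draw no boundary from a few streaks.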